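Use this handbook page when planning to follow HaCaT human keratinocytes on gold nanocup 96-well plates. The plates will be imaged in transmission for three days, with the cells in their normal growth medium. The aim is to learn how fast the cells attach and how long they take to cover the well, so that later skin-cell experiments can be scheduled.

Begin with a polyethyleneimine (PEI) coat and 20,000 cells per well. Relying on serum proteins and bare gold is tempting, but with Caco-2 cells on this sensor, PEI gives better attachment and a larger signal than bare gold, or than poly-L-lysine or collagen IV at the same 100 µg/mL. Whether keratinocytes benefit is unproven, and findings vary among laboratories, so the first plate doubles as a check.

1. Reserve triplicate wells for PEI, bare gold and our usual keratinocyte coating, each at 10,000 and 20,000 cells, with cell-free blanks for every surface. This separates the effect of the coat from that of cell number.
2. Incubate the PEI wells and their blanks with 50 µL of 100 µg/mL PEI at 37°C for two hours. This concentration gives a saturated and consistent Caco-2 signal, and coated blanks account for the coat's own contribution.
3. Remove the solution and rinse twice with sterile water, because polymer that has not bound will harm the cells.
4. Seed in 100 µL per well. Treat 20,000 as the working density, since Caco-2 signals are sparse at 10,000 or fewer and are stronger and stable at 20,000.
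5. Collect readings at 15-minute intervals and images hourly for 72 hours. In each image, subtract the average red-channel intensity of the cell-free regions so that the cells can be tracked against the background.
6. Judge coverage from the pictures as well as the curve. Caco-2 signals flatten at roughly 72 hours, but keratinocytes may keep a different schedule.
7. Compare the surfaces over the first 48 hours for blank-corrected signal, coverage and viability, since a brighter signal is of little use from unhealthy cells.

If PEI wins on both signal and coverage and viability is good, enter it as our HaCaT default and schedule later work from those wells. Otherwise, use the better of the other two surfaces.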